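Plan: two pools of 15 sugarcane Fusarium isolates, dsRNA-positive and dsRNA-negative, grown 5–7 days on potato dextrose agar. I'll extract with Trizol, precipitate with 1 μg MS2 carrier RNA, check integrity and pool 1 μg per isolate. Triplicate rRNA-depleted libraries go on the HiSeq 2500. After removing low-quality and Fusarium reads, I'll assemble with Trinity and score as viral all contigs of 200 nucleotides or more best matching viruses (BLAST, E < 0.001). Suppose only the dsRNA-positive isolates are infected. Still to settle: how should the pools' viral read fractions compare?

Your carrier does more than help precipitation. MS2 RNA is the roughly 3.6 kb genome of a bacteriophage, and it goes into both pools. It will survive rRNA depletion, which has no poly(A) selection to exclude it, pass the Fusarium filter, assemble readily and match a virus far below your E-value threshold. An integrity check could easily miss it, since it runs near the large rRNA.

The amount matters. If each extraction yields roughly 20 to 100 μg, 1 μg of carrier is about 1 to 5% of the RNA. Fungal non-ribosomal RNA is itself only a few percent of the total, so after depletion MS2 could make up roughly 15 to 70% of reads, and most of those remaining after host subtraction.

Assembly artefacts and sequencing contamination could add some false viral contigs, especially at your permissive cutoff. However, they would need to attract a large share of reads to affect this comparison, and stray contigs or index misassignment should contribute far less than the carrier.

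As planned, expect a large viral fraction in both pools, with the negative pool's almost entirely MS2. Mycoviruses will add to the positive pool, but unless they are very abundant the fractions could look similar, and lower RNA yields from the negative isolates could even reverse the order. Use linear acrylamide or RNase-free glycogen instead, or remove MS2-mapping reads from both numerator and denominator before comparing. The positive pool should then be clearly higher, with the negative pool near zero.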